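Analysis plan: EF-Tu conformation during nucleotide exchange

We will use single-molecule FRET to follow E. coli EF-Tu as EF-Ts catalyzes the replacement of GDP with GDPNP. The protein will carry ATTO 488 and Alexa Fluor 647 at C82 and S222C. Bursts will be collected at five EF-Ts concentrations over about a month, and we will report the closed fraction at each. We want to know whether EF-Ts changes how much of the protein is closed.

The usual practice, thawing one labeled aliquot per session, could inflate the closed fraction. Anecdotally, freezing and thawing this protein can unpredictably add molecules at an efficiency of about 0.9 to 1, even after flash-freezing in glycerol, and these could be scored as closed.

We will therefore measure freshly labeled, never-frozen protein. Its histogram with GDP alone, which should be mostly open with no distinct population above 0.9, will be our reference. Any thawed backup will first be measured with GDP and used only if it matches. If its high-FRET fraction is raised, we will label fresh protein.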